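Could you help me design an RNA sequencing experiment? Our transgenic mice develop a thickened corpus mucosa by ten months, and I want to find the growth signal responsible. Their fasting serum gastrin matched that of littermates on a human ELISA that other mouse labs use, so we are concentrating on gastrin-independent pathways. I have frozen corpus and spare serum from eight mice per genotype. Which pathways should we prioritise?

Most people would start by ranking other growth factor pathways, but that assumes gastrin has been excluded. A human ELISA can miss real elevations in mice, so you could end up chasing gastrin's downstream targets. Evidence for this failure is limited to one kit, and yours is easy to check.

1. Obtain serum from about four mice with established hypergastrinaemia, such as acid-deficient mutants, and four normal mice matched for age, fasting and handling.
2. Run them on your kit with spikes, and dilute the high sera into the normal range. Recovery and linearity alone cannot show that mouse gastrin is recognised.
3. Calculate exp(mean ln high − mean ln normal), with a log-scale Welch interval. Require clear separation of about the expected size.
4. If that fails, set aside your null result and retest unthawed serum by mouse-validated radioimmunoassay.

Then plan the sequencing. If gastrin is raised, include a gastrin receptor blockade arm to identify the changes that depend on it. If a working assay excludes a meaningful rise, prioritise alternatives such as EGF receptor signalling.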